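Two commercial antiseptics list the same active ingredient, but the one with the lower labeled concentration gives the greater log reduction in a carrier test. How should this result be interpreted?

Most likely the lower-strength product is the more effective formulation under those conditions. The label gives total active, whereas kill depends on how much is available and on pH, alcohol, surfactants and wetting. Excipients in the higher-strength product may also suppress its active, as benzoate can with cetylpyridinium chloride, so compare ingredient lists. Povidone-iodine even releases more free iodine on moderate dilution.

Before accepting that, validate neutralization for each product, since carryover exaggerates kill. Then repeat in three independent runs with in-date products and matched soil, volume and contact time. A gap under about 0.5 log may just be noise.

If it holds, the ranking applies to those products against that organism, and does not show that less active works better or predict performance on skin. To find the cause, assay both and retest at equal active concentration beside the active alone, then add suspect excipients back singly at matched pH.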